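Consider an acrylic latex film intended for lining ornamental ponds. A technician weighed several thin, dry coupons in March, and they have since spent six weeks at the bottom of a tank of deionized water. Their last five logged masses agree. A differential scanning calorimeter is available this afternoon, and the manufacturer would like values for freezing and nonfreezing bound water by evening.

Most analysts would seal a wet coupon in a hermetic pan and scan it today, and here they would be right. Prompt measurement misleads when dry film first meets water in the pan. Penetration then remains incomplete, which is why dry specimens need about a week of immersion. These coupons have already had six weeks and reached constant mass, so further waiting serves no purpose.

Weigh the loaded specimen and subtract its original dry mass to obtain total water. At 5 °C/min, heat, cool and reheat between −60 and 60 °C, then evaluate the subsequent cooling scan. Cooling separates signals that overlap on melting.

The exotherm near −20 °C represents free water, while any between about −40 and −50 °C represents freezing bound water. Convert each to mass by dividing its heat by the crystallization enthalpy. Specify the value chosen, because the conventional 334 J/g overstates total bound water. Removing both masses from total water leaves the nonfreezing amount. Report the bound fractions per gram of dry polymer.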